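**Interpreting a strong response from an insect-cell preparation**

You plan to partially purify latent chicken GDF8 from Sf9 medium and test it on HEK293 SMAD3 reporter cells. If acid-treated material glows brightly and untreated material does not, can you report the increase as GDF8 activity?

Check a mock first. Partially purified, serum-free HEK293T medium activates these reporters after acid even without expressed ligand. Sf9 medium is an open question, but the same behavior would inflate your result.

Purify empty-vector medium identically, acid-treat it and assay it at matching dilution beside treated buffer. If buffer signals, fix the neutralization. If only mock signals, test sample and mock with and without 100 nM GASP1, a GDF8 antagonist that spares the HEK293T background. Keep acid unless background could change your answer. In that case, activate with reporters expressing the protease TLL2, retaining the mock and GASP1 controls.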